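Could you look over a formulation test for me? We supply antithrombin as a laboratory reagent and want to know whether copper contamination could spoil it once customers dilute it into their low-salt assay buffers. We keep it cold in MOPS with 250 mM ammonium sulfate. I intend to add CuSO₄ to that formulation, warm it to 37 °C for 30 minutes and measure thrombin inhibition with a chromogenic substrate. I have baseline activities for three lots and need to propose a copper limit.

Run the exposure at the salt level your customers use, because a limit measured in storage buffer could be too generous. In the related serpin PAI-1, ammonium sulfate both preserves activity and suppresses copper inactivation. Roughly 150 µM copper halves its activity in 30 minutes at 100 mM salt, whereas 250 mM salt raises the requirement above 1000 µM. Those are approximate PAI-1 values, and masking in antithrombin is only a possibility until you test it.

Keep your lots cold in their formulation. Just before testing, prepare samples at 250 mM ammonium sulfate, at 100 mM and in a typical customer buffer. Match protein concentrations, calculate the salt carried over, and correct for copper lowering the pH. Expose each set to zero and 5–1000 µM copper for the same 30 minutes at 37 °C.

Include thrombin controls with copper but no antithrombin to detect readout interference. For each buffer, divide inhibitory activity by that of its incubated copper-free control and plot against log dose. Base your limit on the customer-buffer curve, and state the exposure time, since longer contact may do more damage.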